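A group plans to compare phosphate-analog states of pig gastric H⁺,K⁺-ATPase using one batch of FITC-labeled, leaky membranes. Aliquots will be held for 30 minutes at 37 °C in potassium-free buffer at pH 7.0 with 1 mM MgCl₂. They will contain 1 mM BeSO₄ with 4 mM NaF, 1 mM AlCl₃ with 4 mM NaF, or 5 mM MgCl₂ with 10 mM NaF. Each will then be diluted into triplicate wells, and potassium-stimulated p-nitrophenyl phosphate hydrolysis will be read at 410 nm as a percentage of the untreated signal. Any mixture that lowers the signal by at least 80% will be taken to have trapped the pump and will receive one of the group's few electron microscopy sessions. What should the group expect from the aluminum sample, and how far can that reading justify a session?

The first issue is whether the labeled pump can give a signal to inhibit. FITC modifies a lysine in the nucleotide-binding domain and largely abolishes ATP-driven turnover, so an ATPase assay would be uninformative. Hydrolysis of p-nitrophenyl phosphate does not require that adenine-binding pocket, however, and the potassium-stimulated activity largely survives labeling. Your untreated membranes should therefore be active, and their leakiness gives potassium access to its luminal sites.

Aluminum fluoride binds at the catalytic aspartate as a phosphate analog, which FITC leaves available. Magnesium is present, and potassium-free incubation permits formation of the E2-P-like complex. Because the phosphatase reaction needs that same site, trapping should suppress it.

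Could the signal fall for another reason? Fluorescein absorbs weakly at 410 nm and is equal across aliquots. Aluminum alone would hydrolyze at pH 7.0, but fluoride complexes it, making wholesale nonspecific damage unlikely. Magnesium fluoride could form in the aluminum sample, but aluminum binds fluoride much more strongly and leaves little free for that competing route. Conversely, dilution into potassium could allow some recovery, although these complexes generally dissociate slowly, and recovery would understate trapping rather than earn an undeserved session.

The assay cannot tell the conformations apart, since all three analogs can silence the enzyme. But your threshold only has to establish that most of the active pump has been trapped, and determining its conformation is the purpose of the microscopy.

Expect the aluminum sample to lose most of its potassium-stimulated activity, probably by more than your 80% threshold. I am confident of strong inhibition and somewhat less sure of the exact percentage. If it meets the threshold, give it the session as planned, with an E2-P transition-state-like complex as the expected structure.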